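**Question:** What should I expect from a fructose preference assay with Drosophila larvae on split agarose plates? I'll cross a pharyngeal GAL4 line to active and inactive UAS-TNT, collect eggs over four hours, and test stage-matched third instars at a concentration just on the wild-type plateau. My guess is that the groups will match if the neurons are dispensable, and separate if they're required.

**Best answer:** Age differences are the first thing people raise, and your staging takes care of them. But your prediction also needs two separate transgenic lines to have equal baselines. A disabled copy of a tool cannot reproduce stray activity of the real one, so the lines may differ even when the target is irrelevant.

For you, that would most likely mean lower preference with active TNT, misread as a role for the pharyngeal neurons. I base the direction on larval olfaction, where the active strain seems able to reduce attraction without any GAL4, even after backcrossing and on the wild-type plateau. Leak is only one possible explanation, and an insertion effect is another. For taste this is just a suspicion, and I can't give you a size.

You can settle it by crossing each TNT line to your background strain. Test those larvae and the driver with inactive TNT at several fructose concentrations, and settle beforehand on the lowest giving a robust, similar preference in all three. Then assay all four genotypes at once. If the neurons matter, silenced larvae should score below both the inactive control and driverless active TNT. If they only match the latter, you haven't shown a role.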